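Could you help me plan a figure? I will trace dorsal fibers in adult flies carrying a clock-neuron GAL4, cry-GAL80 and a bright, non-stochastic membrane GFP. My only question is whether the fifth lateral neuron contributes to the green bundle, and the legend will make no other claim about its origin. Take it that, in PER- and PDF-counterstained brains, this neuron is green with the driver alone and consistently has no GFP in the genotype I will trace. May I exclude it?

Yes, you may exclude it. The trouble with cry-GAL80 arises when someone infers that a cell is unlabeled just because it expresses CRY. In adult brains, one clock-driver combination is known to retain the reporter in s-LNvs and DN1as, so that inference can put their fibers under another neuron's name. Every group in the parent pattern stays a candidate until it has been seen to lack the reporter.

Your premise supplies exactly that observation for the one cell you are asking about. The counterstains locate it independently of GFP, the driver-only brains show that it can be labeled, and your reporter does not skip cells at random. The fifth lateral neuron is also known to go dark even in the combination where those other groups persist.

Prepare the figure in the usual way:

1. Collect confocal stacks that cover the lateral cell bodies and the whole dorsal bundle, with the same settings for both genotypes.
2. Locate the fifth lateral neuron as the PER-positive, PDF-negative cell among the ventral lateral neurons. Outline it before viewing the green channel.
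3. Show that outline over the GFP image, with the driver-only brain alongside. Apply the same display range to both panels.
4. Trace the green bundle through the individual optical sections, and use a projection for display.
5. Describe the traced fibers by genotype, and state that the fifth lateral neuron lacks the reporter and contributes no labeled fibers.

That statement concerns the GFP signal from this one cell, which is all your legend needs. Sorting the bundle among the remaining cell types would answer a different question, so there is no reason to cross in a narrower driver for this figure. Go ahead with the tracing and exclude the fifth lateral neuron.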